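A vision researcher would naturally assume that the first second or two of a pupil recording contains only a light reflex, and can be dropped. Yet that is when a motion illusion can briefly narrow the pupil while equally bright photographs widen it. Afterwards both traces rise, and look like the same kind of response. Whenever responses differ chiefly in how they begin, observing only their later course makes them seem alike.

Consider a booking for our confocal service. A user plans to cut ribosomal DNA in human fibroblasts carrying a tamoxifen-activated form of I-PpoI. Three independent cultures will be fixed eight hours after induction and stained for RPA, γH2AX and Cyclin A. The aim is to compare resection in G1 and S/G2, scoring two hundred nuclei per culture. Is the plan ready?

This design also leaves out the beginning, where a difference may be greatest. Induction is the image appearing, the two stages are the two traces, and the eight hours are the dropped seconds. If G1 cells make up ground during that time, the user will underestimate cell cycle control or deny it altogether. The vision researcher can reopen the recording, but our user must collect early cells on the day.

When I-PpoI is delivered as mRNA, substantial RPA is nearly exclusive to S/G2 for two hours and turns up in G1 from about four. Continued cutting may be responsible. We suspect the same pattern with an inducible enzyme, although its timing must be measured.

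Before booking, add coverslips at 0, 1, 2, 4 and 6 hours, and set the RPA threshold with inactive nuclease. Make the primary comparison at the earliest point with comparable, clear damage in both stages and RPA above background in S/G2. Describe G1 signal that develops afterwards as resection following prolonged exposure.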